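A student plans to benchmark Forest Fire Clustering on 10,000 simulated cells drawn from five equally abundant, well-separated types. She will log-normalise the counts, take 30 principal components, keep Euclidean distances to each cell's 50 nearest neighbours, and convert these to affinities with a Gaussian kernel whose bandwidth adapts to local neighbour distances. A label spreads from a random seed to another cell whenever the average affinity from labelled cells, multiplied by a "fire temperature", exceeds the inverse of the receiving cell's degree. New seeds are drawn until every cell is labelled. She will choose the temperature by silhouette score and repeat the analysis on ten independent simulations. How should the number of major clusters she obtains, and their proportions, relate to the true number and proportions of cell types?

Each type contains about 2,000 cells and is well separated, so virtually all of a cell's 50 neighbours will share its type. Discarding the other distances would matter if it broke a type into disconnected pieces, but 50 neighbours is ample to connect each type and far too few to force links between types. Moderately changing that number should therefore make little difference.

At a sufficient temperature, a label spreads through one type and stops at its boundary. Lower temperatures fragment the types, which the silhouette score penalises. Across the ten simulations, she should recover **five major clusters, each matching one true type and holding about 20% of the cells**.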